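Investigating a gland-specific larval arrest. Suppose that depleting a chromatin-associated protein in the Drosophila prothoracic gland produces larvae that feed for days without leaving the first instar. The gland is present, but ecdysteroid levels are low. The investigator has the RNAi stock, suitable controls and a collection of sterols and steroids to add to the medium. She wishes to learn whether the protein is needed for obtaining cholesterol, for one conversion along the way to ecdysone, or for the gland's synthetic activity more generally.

Judge every precursor by how well it brings larvae to the third instar (L3) compared with ecdysone. The second instar is too easy a target. Partly depleted enzymes make more hormone when given more substrate, so cholesterol or 7-dehydrocholesterol can turn most of a broadly impaired population into small, stalled second instars. Outperforming vehicle at that stage does not locate the lesion.

Prepare separate foods containing vehicle, cholesterol, 7-dehydrocholesterol, ecdysone and 20-hydroxyecdysone, together with 5β-ketodiol and 5β-ketotriol where obtainable. Begin with cholesterol at 40 µg per ml. Rear knockdown and control larvae at 25°C, and include an npc1a knockdown to show how a true supply defect responds. On day 5, record size and the percentage in each instar. Retain the cholesterol cultures to see whether they complete development.

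From the L3 fractions, calculate:

Relative rescue = (precursor − vehicle)/(ecdysone − vehicle)

Full rescue gives about one. No validated boundary separates full from partial, so replicate variation must guide the comparison. A low L3 yield on ecdysone must be resolved first, and lines that arrest later require a later endpoint.

Three profiles are informative. Essentially normal development on cholesterol implicates uptake or trafficking. An abrupt change from poor to full rescue places the last limiting step between the two compounds, although earlier steps may also be affected. Progressively better rescue along the pathway suggests that many enzymes are reduced together. Without late intermediates, this last case cannot be told from a block after 7-dehydrocholesterol.

These interpretations derive from few knockdowns, and dose, uptake or stability may contribute to a gradient. Test the diagnosis by measuring nvd, spok, sro, phm, dib and sad transcripts in dissected ring glands, since whole-body values also reflect gland size. Delaying RNAi until the second instar with temperature-sensitive Gal80 provides L3 glands. Elevated npc1a expression and increased titers after cholesterol feeding cannot establish faulty transport, because both also accompany reduced enzyme expression.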